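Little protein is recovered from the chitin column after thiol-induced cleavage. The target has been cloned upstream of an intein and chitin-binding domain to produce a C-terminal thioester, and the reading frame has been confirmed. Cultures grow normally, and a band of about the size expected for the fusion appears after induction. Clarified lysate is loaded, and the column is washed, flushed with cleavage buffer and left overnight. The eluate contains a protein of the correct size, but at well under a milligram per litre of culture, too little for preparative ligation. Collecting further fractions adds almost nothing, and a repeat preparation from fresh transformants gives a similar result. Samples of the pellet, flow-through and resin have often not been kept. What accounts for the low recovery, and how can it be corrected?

The best bet is that much of the fusion is insoluble and never reaches the column, with poor cleavage a close second. An induction band shows expression but says nothing about folding. To distinguish the causes, repeat a 50 mL preparation and run equivalent amounts of whole cells, pellet, clarified lysate, flow-through, eluate, and resin before and after cleavage. Use sample buffer without DTT or mercaptoethanol, which can cleave the fusion in the tube. If any used resin survives, run that first.

Fusion in the pellet indicates insolubility. Induce with 0.1 to 0.3 mM IPTG at 16 to 18 °C overnight, and make sure lysis is complete. If that fails, add an N-terminal solubility partner such as MBP or revise the domain boundaries.

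Intact fusion remaining on the resin indicates poor cleavage. Use freshly dissolved 100 to 200 mM MESNA at pH 7 to 7.5 for 24 to 48 hours at room temperature, since cold slows the reaction and higher pH hydrolyses the thioester. Also check the target's last residue, as proline and some others cleave poorly. Substituting or adding an alanine or glycine often helps and suits later ligation.

Abundant free intein-CBD on the resin before thiol addition means premature cleavage, which a terminal aspartate particularly encourages. With Mxe GyrA, even the commonly recommended lysine, arginine or glutamine can allow substantial cleavage in the cells. Change that residue, express at a lower temperature (though expression may drop), and purify quickly in cold, thiol-free buffer near pH 7. For GyrA with a flexible junction, try glycine first. Despite its reputation for poor thiolysis, it can keep the fusion intact in the cells and still give good yields with 200 mM MESNA. This may not hold for every protein, so check the resin before and after cleavage in a small trial.

Less often, fusion appears in the flow-through, which calls for slower loading onto fresh resin, about 10 mL per litre of culture. Cleaved target remaining on the beads has stuck or precipitated, so try eluting with 0.5 M NaCl plus 0.1% Triton X-100 or 1 to 2 M urea.

If recovery stays low, switch intein or, with Mxe GyrA, refold the fusion from inclusion bodies before loading. Confirm the thioester by intact mass before scaling up, because hydrolysed product looks identical on a gel but will not ligate.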